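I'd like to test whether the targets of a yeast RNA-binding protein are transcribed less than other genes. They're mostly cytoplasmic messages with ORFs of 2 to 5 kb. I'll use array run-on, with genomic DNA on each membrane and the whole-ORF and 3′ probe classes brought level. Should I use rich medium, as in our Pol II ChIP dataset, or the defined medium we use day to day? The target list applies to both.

Most people would ask about unequal probe efficiency, which your genomic DNA signal already handles.

I'd look instead at how your chosen group differs from its background in size. A score inherits the associations of everything that contributes to it. In attention research, distractible people earn high scores for learning to ignore distractions, simply because they have more to overcome, so links with distractibility get reported as links with learning.

Your targets are long for yeast, and length depresses run-on signal well beyond the slight decline seen by ChIP. The reason is uncertain, but the targets would look under-transcribed even if binding had no connection with transcription.

Choose rich medium, because matching ChIP lets you decide how much of the trend to keep, assuming its own slope is real. Levelling the probe classes leaves the unwanted part inside each. Convert normalized run-on and coding-region ChIP to log2 and then to z-scores. For each probe design, smooth each assay against ORF length with lowess. Use these curves, since subtracting individual ChIP values would erase real differences between genes. From each run-on z-score, subtract the fitted run-on value and add back the fitted ChIP value, then compare your targets with the rest.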